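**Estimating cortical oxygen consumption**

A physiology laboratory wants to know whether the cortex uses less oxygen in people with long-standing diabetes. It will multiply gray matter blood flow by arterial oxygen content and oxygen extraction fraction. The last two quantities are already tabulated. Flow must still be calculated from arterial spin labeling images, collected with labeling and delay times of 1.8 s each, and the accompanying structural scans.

Any proportional error in flow passes directly into oxygen consumption. Conventional partial volume correction introduces one by assuming that cerebrospinal fluid (CSF) carries no label. In fact, labeled water enters sulcal fluid and survives there for seconds. A two-tissue fit therefore exaggerates cortical signal by something like a tenth, with a somewhat smaller effect on single-delay flow. If the groups differ in CSF volume, the error can masquerade as a metabolic difference or conceal one.

The remedy is to model three compartments. Transform the gray, white and CSF fractions into perfusion space. Within a sliding 5×5 kernel, regress the difference image on all three, without an intercept. Convert the gray coefficient to flow, and only then multiply by the oxygen terms. Discard the CSF coefficient, which mixes fluid and arterial signal and cannot quantify blood–CSF exchange.

Because the gain in accuracy has not been confirmed in living subjects, carry the two-tissue result through as a sensitivity analysis. Check that adding CSF reduces flow mostly along fluid boundaries, and state whether the metabolic conclusion changes.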